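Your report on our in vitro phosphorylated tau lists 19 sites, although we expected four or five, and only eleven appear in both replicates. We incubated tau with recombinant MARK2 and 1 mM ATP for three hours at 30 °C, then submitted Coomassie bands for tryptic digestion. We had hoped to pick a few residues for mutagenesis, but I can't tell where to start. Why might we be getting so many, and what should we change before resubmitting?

The likeliest cause is that the reaction went too far. Three hours with 1 mM ATP lets MARK2 modify weak sites, and mass spectrometry detects these even at very low occupancy. Such peptides are sampled inconsistently, which would explain the replicate differences. Ambiguous assignment among neighbouring serines and threonines can also inflate the count.

First, filter the existing results for localisation probability of at least 0.75 and presence in both replicates. I would start mutagenesis with the established KXGS sites, Ser262 and Ser356, followed by Ser324 and Ser293 (2N4R numbering). Many sites followed by proline would suggest a contaminating kinase, or prior phosphorylation if your tau came from eukaryotic cells.

Before resubmitting, take samples at 5, 15, 45 and 180 minutes, with roughly one kinase per 100 tau molecules, ideally in triplicate. Include no-ATP and kinase-dead controls to distinguish those two possibilities. Stop reactions with excess EDTA and submit them in solution, requesting label-free quantification without enrichment. A parallel Lys-C or Asp-N digest can help with ambiguous sites.

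Prioritise sites that appear early and whose unmodified peptides decline substantially. If the ranking remains unclear, compare wild-type tau with the four-site alanine mutant by radiolabelling or intact mass to see how much phosphorylation remains.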